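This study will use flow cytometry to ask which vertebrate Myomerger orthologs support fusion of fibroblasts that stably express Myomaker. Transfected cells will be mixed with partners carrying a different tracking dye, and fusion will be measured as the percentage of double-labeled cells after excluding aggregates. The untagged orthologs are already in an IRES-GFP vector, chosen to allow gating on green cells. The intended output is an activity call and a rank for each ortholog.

**Primary analysis.** Calls and ranks will come from untagged orthologs recloned into a common backbone, each as the only coding sequence on its transcript. A downstream IRES-GFP can make a weak fusogen appear inactive. Gating on green cells cannot correct this, because GFP is translated separately and does not establish that enough fusogen is present.

**Controls.** Every run will include empty vector and a known active ortholog. Parallel wells given a GFP plasmid will monitor transfection. Double-labeled cells will be counted without a GFP gate, and fusion will be confirmed by imaging nuclei and F-actin. Negatives will not be interpreted if the positive control fails.

**Secondary analysis.** Evidence for cassette interference is sparse, and its relevance to this family is unknown. Each reporter construct will therefore be compared with its own reporter-free counterpart at identical harvest times. Agreement for the strongest ortholog will not validate the others.

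**Reporting.** Reproducible activity in only one format will be reported as fusion with construct-dependent detection. Failure in both will be reported as no detectable fusion under the conditions tested. Only then will tagged versions be made to investigate expression and surface delivery.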